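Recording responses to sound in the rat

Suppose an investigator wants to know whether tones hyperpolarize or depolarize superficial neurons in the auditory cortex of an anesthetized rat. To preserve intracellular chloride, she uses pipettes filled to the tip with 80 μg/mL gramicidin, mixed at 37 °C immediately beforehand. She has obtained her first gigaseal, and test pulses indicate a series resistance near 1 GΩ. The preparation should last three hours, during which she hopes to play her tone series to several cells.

The gramicidin here is warm, fresh and concentrated, so access should develop quickly. In living mouse cortex, this mixture opens usable patches within about 10 minutes, and those still above 100 MΩ reportedly never become usable. The customary slice allowance of 30–60 minutes would waste 20–50 minutes per failure. She should therefore record when resistance settles below 100 MΩ, and replace the pipette if it remains higher 10 minutes after sealing. Because this limit rests on modest experience in mice, she should plot each time course and test longer waits if her successes cluster near the deadline.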